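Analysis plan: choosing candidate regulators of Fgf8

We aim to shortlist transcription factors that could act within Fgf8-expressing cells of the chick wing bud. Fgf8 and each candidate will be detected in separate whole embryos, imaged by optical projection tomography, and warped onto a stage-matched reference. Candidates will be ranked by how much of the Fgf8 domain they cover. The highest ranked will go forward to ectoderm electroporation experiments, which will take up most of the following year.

**Rationale.** The shortlist depends on placing each candidate in the correct tissue. Fgf8 is expressed only in the bud's apical ectodermal ridge, but its dark NBT/BCIP signal extends into mesenchyme on warped maps. A purely mesenchymal factor could thus rank highly and send us to manipulate it in cells that never express it.

**1. Produce the Fgf8 map with fluorescent tyramide.** Every score uses this domain, and tyramide confines it more closely to the ridge. Fixation will exclude glutaraldehyde to reduce autofluorescence. We will use a peroxidase-linked anti-DIG antibody and an Alexa Fluor 568 tyramide kit as directed, enlarging the volumes for whole embryos.

**2. Map the candidates.** Moderate NBT/BCIP will be used to locate broad domains. Candidates with strong ridge expression will be detected with tyramide. Threshold rules will be set before any ranking.

**3. Calculate a screening score.** For each candidate, we will divide the number of voxels positive for both it and Fgf8 by the number positive for Fgf8. This score will only set the order of sectioning, because even tyramide data cannot reliably resolve thin, adjoining layers after warping.

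**4. Assign layers on sections.** Every candidate whose map overlaps or borders the ridge will be hybridised on stage-matched sections, with Fgf8 on the adjacent section. We will classify expression as ridge, mesenchyme or both. Bordering candidates are included because maps can miss real ridge expression, as happens with part of the Wnt5a domain.

**5. Resolve disagreements.** Sections will overrule maps. A factor found only in mesenchyme will leave the shortlist however high its score, and one found in the ridge will remain despite a low score.

**6. Select for functional work.** We will rank the remaining factors by how much of the Fgf8-positive ridge they occupy on sections, and commit the electroporation experiments to the top of that ranking.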